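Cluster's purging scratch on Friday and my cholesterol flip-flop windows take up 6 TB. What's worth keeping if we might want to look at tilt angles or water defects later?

Keep a thinned trajectory of every window with the water still in it, because a stripped one is no use for defects. All atoms in compressed XTC every 50 to 100 ps is normally enough for tilt distributions and defect statistics. If you saved every 1 to 2 ps, 6 TB should shrink to a few hundred GB or less.

Also keep the full-resolution pull or colvar output, run inputs, topologies, force field and index files, final checkpoints, energies, logs and scripts. They're small, and let you redo the PMF or extend a window. Preserve timestamps so that frames can be matched to their bias for reweighting.

If there's room, add the restrained cholesterol alone at the original frame rate, plus full-rate copies of the few windows around the bilayer centre, where you might want defect lifetimes. If space is tight, drop to 200 ps before sacrificing water. Velocities, per-atom forces and duplicate backups can go.

Try one window today and run a quick tilt and water count on the reduced file, then batch the rest and verify checksums at the destination. Ask the admins about tape or an extension now too, since moving all 6 TB takes about 17 hours even at 100 MB/s.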